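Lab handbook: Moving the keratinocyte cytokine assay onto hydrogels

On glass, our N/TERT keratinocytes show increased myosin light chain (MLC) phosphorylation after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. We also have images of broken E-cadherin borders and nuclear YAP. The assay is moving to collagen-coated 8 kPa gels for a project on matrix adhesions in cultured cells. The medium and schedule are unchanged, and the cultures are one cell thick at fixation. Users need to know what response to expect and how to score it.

Expect phospho-MLC to rise on the gels, and score it as you do on glass.

A prediction from glass can fail when the destination is stratified epidermis. There, these cytokines can lower phospho-MLC within a day while still disrupting junctions and sending YAP into nuclei, possibly because the upper cells depend on cell-cell contacts and differentiation to sustain the signal. Our gel cultures are one cell thick, so they have no suprabasal layers. Monolayers keep the increase from about 0.5 to 50 kPa, and the usual comparison applies.

1. Seed gels for cytokine and vehicle treatment at equal density, with a glass pair alongside. Crowding affects cell spreading and YAP, and the glass pair shows whether the cytokine batch works.
2. Treat for 24 hours and fix all samples together. This keeps the stimulus and timing for which we know the response.
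3. Stain for phospho-Ser19 and phospho-Thr18/Ser19 MLC, and image each treated sample and its control with identical settings. Otherwise, acquisition differences could pass for a treatment effect.
4. Subtract background from the mean intensity of the cell-covered area, then divide treated by vehicle for each substrate. Gels and glass differ optically, so each needs its own control. Expect ratios above 1.
5. Repeat with independent cultures, and use the first gel runs to choose the sample size. The size of the rise may differ from that on glass, and fields from one gel are not independent replicates.
6. Score E-cadherin continuity and the background-subtracted nuclear/cytoplasmic YAP ratio as separate outcomes, because neither measures myosin phosphorylation.
7. If the rise is missing, check IL-8 or CCL20 induction and the glass pair. These help distinguish poor stimulation from a problem with the gel cultures.

Report a reproducible ratio above 1 as increased MLC phosphorylation in keratinocyte monolayers. That conclusion needs no stratified cultures.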